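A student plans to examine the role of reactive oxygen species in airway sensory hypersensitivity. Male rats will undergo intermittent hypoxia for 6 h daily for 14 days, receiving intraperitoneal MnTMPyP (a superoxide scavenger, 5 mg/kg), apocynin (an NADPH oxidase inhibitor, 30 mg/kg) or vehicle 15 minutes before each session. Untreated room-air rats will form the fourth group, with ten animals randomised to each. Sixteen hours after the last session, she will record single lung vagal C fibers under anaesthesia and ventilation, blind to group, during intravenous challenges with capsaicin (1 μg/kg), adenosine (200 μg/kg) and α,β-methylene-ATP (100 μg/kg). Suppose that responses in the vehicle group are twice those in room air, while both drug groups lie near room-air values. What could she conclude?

Our electrode counts spikes from one fiber, so the signal depends on that ending's excitability and the agonist reaching it. The three agonists use different receptors, so a doubling across them suggests general sensitisation. If reactive oxygen species played no part, we would expect both drug groups to stay near the vehicle group.

Could the drugs simply dull the fibers and hide the sensitisation? We have no drug-treated room-air rats to test that directly. But we record about 22 hours after the last injection, and two chemically unrelated compounds would each have to halve responses at that point, landing near normal by coincidence. Their shared antioxidant action is much likelier.

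Could injections explain the doubling, since the room-air rats receive none? Daily abdominal injections are unlikely to double lung afferent responses, and both drug groups were injected just as often yet look normal.

We should also ask what apocynin identifies. It can act as an antioxidant apart from inhibiting NADPH oxidase, which limits how firmly we can name the source, although either action implicates oxidants.

She can reasonably conclude that fourteen days of intermittent hypoxia makes lung vagal C fibers hypersensitive to chemical stimulants in male rats, and that reactive oxygen species, probably including superoxide, are needed for most of that effect to develop. NADPH oxidase is a plausible source. Because dosing preceded every session, we have evidence of prevention, while reversal of established hypersensitivity remains untested.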